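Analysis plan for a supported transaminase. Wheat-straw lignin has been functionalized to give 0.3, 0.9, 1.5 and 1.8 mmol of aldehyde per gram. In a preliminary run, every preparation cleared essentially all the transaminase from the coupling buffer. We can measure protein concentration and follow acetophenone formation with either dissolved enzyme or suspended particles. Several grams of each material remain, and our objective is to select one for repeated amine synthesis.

Primary outcome. Carriers will be ranked by activity per gram of washed solid. Clearance from the buffer cannot decide the matter, because it counts enzyme that is inactivated on binding.

Working expectation. The 1.5 mmol/g material will be our reference. Convention would favor the lowest density that binds everything, to limit distortion by multipoint attachment. However, sparse modification probably leaves more of lignin's hydrophobic backbone free to inactivate protein, and may cost most of the attainable activity. Support for this trend is narrow and establishes no optimum, so all four materials will be assayed at 5 mg protein per gram with identical contact times.

Adsorption control. A portion of each will be reduced with sodium borohydride and washed before it meets the enzyme. Substantial binding will be read as noncovalent adsorption.

Calculations. Yield will be (offered activity − supernatant activity) / offered activity. Recovered activity will be bound specific activity / free specific activity. We will avoid quoting fold improvements over rates close to the blank.

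Decision rule. High yield, poor recovery and strong control binding will together trigger surface masking. Carrier will be incubated overnight with 10 mg/mL polyethyleneimine at pH 10, reduced with borohydride, washed, and loaded for one hour in 10 mM phosphate at pH 8. Because this gives ionic binding, glucosamine grafting followed by periodate oxidation will serve as the covalent alternative. We will not screen ethanol, glycerol or detergents as binding additives, since little benefit is expected.

Verification. Samples of reversibly loaded carrier will be washed with 3 M sodium chloride, followed by ethanol. An enzyme band appearing on a gel only after ethanol will indicate residual hydrophobic contacts. A separate portion must retain activity through successive syntheses.

Interpretation. We anticipate recovering less than about a fifth of the free activity. Gains from coating will not be attributed solely to masking, since enzyme location and mass transfer may change too. If recovery stays negligible after coating, we will change carriers.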